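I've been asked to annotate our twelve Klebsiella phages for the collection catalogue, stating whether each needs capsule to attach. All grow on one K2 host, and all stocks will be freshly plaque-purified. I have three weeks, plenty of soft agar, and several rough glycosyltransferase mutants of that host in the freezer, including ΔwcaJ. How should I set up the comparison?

Mixed stocks would be most people's first concern, but plaque purification deals with that.

What bothers me is that whichever mutant I pick will define "absent", on the strength of its name and appearance. A genetic lesion can leave enough product to do much of the job. Fly geneticists have a supposed null of the receptor Draper that still makes some protein, probably enough to keep neurons being pruned. It suggests a second receptor, yet a true null disrupts pruning consistently.

My equivalent of that protein would be leftover capsular polymer. If phages attach to it, I'll catalogue them as not needing capsule, and everyone who orders them will inherit the mistake.

I can't choose by gene function, either. Although WcaJ starts capsule synthesis, its mutant can retain polysaccharide above 250 kDa and adsorb most phage within an hour, while another rough mutant binds hardly any. The polymer is only the probable cause, and not every lab sees this, so I need to look at ours.

I'll make hot phenol extracts from about 10⁹ CFU of wild type and three mutants, remove protein, nucleic acid and lipopolysaccharide, and compare sizes on a 12% gel stained with alcian blue. Then I'll check which phages grow on the mutants and measure adsorption at 10 and 60 minutes against cell-free tubes, stopping instead before progeny emerge wherever a phage can multiply. An entry will read "probably capsule-independent" only if the phage binds cells with no detectable polymer.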